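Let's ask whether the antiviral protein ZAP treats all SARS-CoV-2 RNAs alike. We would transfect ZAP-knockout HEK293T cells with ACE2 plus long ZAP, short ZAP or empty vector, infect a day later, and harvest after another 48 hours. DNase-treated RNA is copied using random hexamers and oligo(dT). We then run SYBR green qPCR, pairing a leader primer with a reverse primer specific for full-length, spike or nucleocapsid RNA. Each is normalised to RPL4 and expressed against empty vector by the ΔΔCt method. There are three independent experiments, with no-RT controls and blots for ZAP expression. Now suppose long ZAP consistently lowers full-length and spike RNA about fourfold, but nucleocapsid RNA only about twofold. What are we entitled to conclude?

Each RNA is compared with itself in empty-vector cells, so constant differences in reverse transcription yield or primer detection cancel. The RPL4 correction is shared by all three targets and cannot create a difference between them. Pairing the leader primer with a specific reverse primer also distinguishes the subgenomic RNAs from the same coding sequences within the genome.

Amplification efficiency does not cancel completely, because it determines how cycles translate into fold change. The reported reductions correspond to shifts of about two cycles and one cycle. For a true twofold reduction to produce a two-cycle shift, both the full-length and spike assays would have to amplify only about 1.4-fold per cycle, which would mean two badly failing assays. At a more ordinary 90% efficiency, the fourfold reduction becomes about 3.6-fold. Poor nucleocapsid efficiency would make its true reduction smaller still, widening the gap. A dilution series and melt curves are sensible checks, but efficiency is an unlikely explanation.

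The other concern is interpretive. After 48 hours, RNA abundance reflects synthesis, decay and viral spread. A uniform fall in infected cell numbers would lower all three RNAs together, so it would not explain the pattern by itself, although altered replication or packaging could contribute.

The supported conclusion is that long ZAP lowers these viral RNAs unequally in this system, with nucleocapsid RNA reduced about half as strongly as full-length and spike RNA. Nucleocapsid RNA is less affected, though still reduced. Attributing this to preferential binding or direct degradation would require binding or decay measurements.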